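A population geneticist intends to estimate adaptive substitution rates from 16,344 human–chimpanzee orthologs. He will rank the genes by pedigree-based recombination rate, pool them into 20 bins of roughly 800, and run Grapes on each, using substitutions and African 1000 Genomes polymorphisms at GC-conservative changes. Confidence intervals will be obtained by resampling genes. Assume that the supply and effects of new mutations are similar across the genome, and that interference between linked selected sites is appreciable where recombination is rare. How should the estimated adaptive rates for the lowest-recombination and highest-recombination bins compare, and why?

Let's begin with what Grapes responds to. It uses the frequency spectra to predict how much nonsynonymous divergence should arise without adaptation, then calls the excess adaptive, scaled to synonymous divergence. Where recombination is rare, beneficial mutations remain tied to harmful neighbours and compete with one another, so fewer fix. With a similar mutational supply, we expect a smaller excess there.

What else could give us a gradient if adaptation were equal everywhere? Biased gene conversion is the obvious candidate, but GC-conservative changes largely remove it. Slightly harmful variants could also mislead us, because interference lets more of them segregate and fix. Grapes models these separately in each bin, with synonymous spectra absorbing much of the distortion from linkage and demography. The correction is imperfect, and the difference between recent and long-term population size can shift the estimates, even below zero. To reverse the ordering, though, that error would have to favour the lowest bin by more than the appreciable interference effect, and we have no particular reason to expect that.

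Could choosing 20 bins create the pattern? We rank genes on an independent pedigree map, so without an underlying relationship we should see scatter around a flat line. Fewer bins would blur the extremes, and more would add noise. Pooling can make a correlation coefficient look impressive, but it should not systematically reverse the endpoints. With about 800 genes per bin and only GC-conservative changes, the practical cost is fairly wide intervals, which resampling will show.

We should therefore expect a higher estimated adaptive rate in the highest-recombination bin than in the lowest, because recombination relieves Hill–Robertson interference and lets beneficial mutations fix more readily. The lowest bin may sit near zero, and the rise may flatten once interference becomes weak. The assumptions give us the direction but not the size, and the trend across all bins will be more precise than the two endpoints alone.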